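A stained biofilm well has a purple ring at the waterline and a film on its floor. Respiration without oxygen can thicken mainly the floor film. Dissolve all the stain together, and a heavy ring can swamp that increase. Any total understates a change when much of it comes from an unresponsive region.

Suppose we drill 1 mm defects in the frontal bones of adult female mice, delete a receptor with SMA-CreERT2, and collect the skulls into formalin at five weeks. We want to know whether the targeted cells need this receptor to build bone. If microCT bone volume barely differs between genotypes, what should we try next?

This scan also reduces several places to one number.

| Biofilm well | Skull defect |
|---|---|
| Responsive floor film | Bone from recombined cells |
| Heavy ring | Old bone and untargeted repair |
| All stain dissolved | Total bone volume |

The difference would shrink toward zero, making a necessary receptor seem dispensable. In parietal defects, about 60% of new bone forms along the dura, where SMA-CreERT2 scarcely acts. Frontal bone may behave similarly, but that needs checking.

Map recombination in injured reporter mice given the same tamoxifen schedule. Then decalcify the stored skulls and section through each defect's center, keeping both surfaces. Trace outer, leading-edge and dural new bone separately, establish their shares in controls, and compare genotypes at the sites that the reporter marks.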